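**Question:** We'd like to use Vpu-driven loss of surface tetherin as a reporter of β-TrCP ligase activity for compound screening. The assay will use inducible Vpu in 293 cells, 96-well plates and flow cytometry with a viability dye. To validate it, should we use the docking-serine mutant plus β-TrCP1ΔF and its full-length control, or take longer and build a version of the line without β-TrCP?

**Best answer:** People will warn you about dying cells staining oddly, but your dye lets you exclude those.

The larger issue is that your fast validation shuts the same door twice. Removing a docking site and obstructing it both reveal that something needs access, without revealing what. An assay can pass both tests while reporting on a different interaction.

With Vpu, the mutant and ΔF could each bring tetherin back, and full-length receptor could be inert, yet you would have validated only a reporter of motif availability. If much of the downregulation in your line proceeds without the ligase, real ligase inhibitors would look weak and be discarded. Different labs reach different conclusions about that dependence, so find out before screening.

Build the line, deleting both paralogs. An siRNA pilot could make you abandon a good reporter, since Vpu activity can withstand knockdown although knockout can erase almost all its motif-dependent activity. Compare wild-type and mutant Vpu, each against uninduced cells of the same background, and include a β-TrCP2 add-back. Start screening if the gap between them closes in the knockout and reopens with the receptor.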